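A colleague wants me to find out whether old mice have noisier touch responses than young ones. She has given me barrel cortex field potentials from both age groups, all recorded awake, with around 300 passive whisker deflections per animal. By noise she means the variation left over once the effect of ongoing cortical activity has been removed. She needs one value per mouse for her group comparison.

These recordings arise as a mouse drifts between stillness and activity, with each deflection landing on a different cortical state. Waking states differ at frequencies up to about 20 Hz. If I summarize them with the 1–5 Hz band borrowed from anesthesia, perhaps a third of the predictable variation will be counted as noise. Should the ages have different spectra, that error could masquerade as an age effect.

For every recording, then, I will hold back 30% of trials and calculate power(a to b Hz) / power(1 to 50 Hz) over the two seconds before stimulation. I will try several values of a starting at 1, with b running from 5 to at least 40. Each ratio joins onset level in predicting the layer 4 response, and five-fold cross-validation on the training portion settles the band.

Her value will be the mean squared residual on the withheld trials, listed with its band. I do not know whether tuning helps old mice equally, so I will also show the 1–5 Hz residuals. Either residual measures only what these predictors leave unexplained.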